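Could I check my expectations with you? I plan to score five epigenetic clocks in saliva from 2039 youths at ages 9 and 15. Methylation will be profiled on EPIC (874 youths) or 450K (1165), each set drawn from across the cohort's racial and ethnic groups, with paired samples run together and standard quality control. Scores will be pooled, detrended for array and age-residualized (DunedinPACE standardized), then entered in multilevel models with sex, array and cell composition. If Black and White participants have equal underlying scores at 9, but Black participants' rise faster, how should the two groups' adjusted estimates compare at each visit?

Two arrays make me pause, since EPIC lacks some 450K clock probes and can shift scores. But to produce a false group difference, array would need to track race or visit. Both groups are on both platforms, each child's samples run together, and you adjust for array, so an offset largely cancels. Any small difference in scale would affect both groups much alike.

So I'd expect similar adjusted estimates at 9 and higher estimates for Black participants at 15, with a positive group-by-visit interaction. Because residualizing removes the average age trend, White participants' scores may drift downward, which just means slower-than-average change. Standardized DunedinPACE should show the same widening gap.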